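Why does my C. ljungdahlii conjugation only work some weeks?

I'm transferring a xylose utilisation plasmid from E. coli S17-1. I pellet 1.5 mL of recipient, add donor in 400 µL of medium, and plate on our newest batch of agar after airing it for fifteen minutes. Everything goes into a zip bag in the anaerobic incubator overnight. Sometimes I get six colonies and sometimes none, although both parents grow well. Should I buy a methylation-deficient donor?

Keep your donor, since Dam and Dcm methylation have little effect in this species. The likelier trouble is too much water and too few cells. RK2 transfer needs close contact, which dry agar probably provides by soaking up the liquid. Fifteen minutes of airing dries only the surface, and the bag then holds moisture in. You should also expect just a couple of transconjugants per million recipients, so a small pellet can easily give zero.

Start with rich, antibiotic-free 1.5% agar plates that have aged a fortnight. Alternatively, give them one or two days at 37 °C, upside down and unsealed. Either way, let them become anaerobic before mating.

Grow about 40 mL of recipient to OD600 0.2–0.3 and 40 mL of donor to 0.2–0.5. Multiplying OD600 by millilitres, aim for 4.5–12 and 2–20 units respectively. These are working amounts rather than proven optima. S17-1 supplies the transfer genes, so you need no helper.

Wash the donor, finishing in anaerobic medium, and resuspend it in roughly 100 µL. Resuspend the recipient using only the liquid left on its pellet. Mix them, keeping the total near 100 µL, and spread it all on one plate. Leave the bag off and let the film dry completely during 12–20 hours of anaerobic incubation at 37 °C.

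Next, collect the cells in 2–3 mL of medium. Because fresh transconjugants may grow badly on top of agar, set them within selective medium made with 1.5% low-melting agarose, cooled to about 37 °C. Colonies take three to seven days. Verify the plasmid by returning it to E. coli and running a digest.

The evidence for drying is narrow, so measure your own gain. Divide one mixture equally among fresh and dried plates at 100 µL and 1 mL, in triplicate, and compare transconjugants per recipient. If all remain low, check your backbone, as pCB102 can outyield pIM13 roughly a hundredfold.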